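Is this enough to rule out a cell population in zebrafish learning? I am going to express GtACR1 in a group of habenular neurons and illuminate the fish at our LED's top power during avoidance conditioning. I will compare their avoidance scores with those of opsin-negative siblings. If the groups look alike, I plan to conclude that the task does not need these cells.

No, that null would cover top power only. In two fly mushroom body output cell types, learning effects sometimes show under weak light yet go undetected under the strongest. Whether fish share this is an open question, so check yours. Run several intensities, from low to top power, with opsin-negative siblings at each, and record irradiance at the fish. Repeat any isolated effect in new animals and report every level. Call the cells dispensable only if the entire series is null and you have verified that the opsin works.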